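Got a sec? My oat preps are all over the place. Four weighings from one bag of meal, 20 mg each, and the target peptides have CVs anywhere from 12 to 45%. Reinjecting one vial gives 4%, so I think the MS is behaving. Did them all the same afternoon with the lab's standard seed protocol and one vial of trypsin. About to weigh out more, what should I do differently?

Grind the meal finer and weigh out more. Your 4% reinjection CV puts the scatter before the MS, and my best bet is sampling, since 20 mg of oat meal holds a variable mix of bran, germ and endosperm.

First, take a quick look at your existing data. If all peptides rise and fall together, suspect weighing, extraction or recovery. If they move together within each protein but proteins differ, suspect sampling or selective extraction. If peptides from one protein disagree, look at digestion or modification.

For the next batch, I'd do this:

1. Mill 5 to 10 g to a fine flour, keeping it cold so the fat doesn't smear. Mix well, keep the coarse fraction in, and weigh 100 mg portions with the buffer scaled to match.
2. Defat twice with 1 mL of hexane and dry in the hood. Oats are oily for a cereal, and a fat layer makes the supernatant hard to sample consistently.
3. Disperse the powder completely, extract with continuous shaking, spin hard and take a fixed volume. If your protocol has a hot step, stay around 50 °C until the starch is removed, because gelled starch traps extract.
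4. Assay the protein and digest equal amounts overnight with trypsin at about 1:25, with any urea below 1 M. Add labelled standards before cleanup if you have them.

Run four separate weighings, plus four digests of one pooled extract. If only the weighings scatter, sampling or extraction still needs work, so try a second extraction and combine the two. If the pooled digests scatter too, check missed cleavages and methionine oxidation in the worst peptides. A Lys-C predigest helps with the former, while scatter shared by all peptides points to cleanup.

CVs of 10 to 15% are a reasonable goal for the whole prep. If only one or two peptides stay well above that, replace them with others from the same protein.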